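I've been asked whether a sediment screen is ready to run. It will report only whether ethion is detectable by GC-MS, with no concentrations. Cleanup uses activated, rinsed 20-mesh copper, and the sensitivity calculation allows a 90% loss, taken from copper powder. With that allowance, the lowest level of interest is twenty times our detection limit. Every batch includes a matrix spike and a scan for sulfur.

Leftover sulfur is the obvious concern, but the scan will show any.

What catches my eye is a loss figure imported from another particle size. Imported figures pull predictions towards their source, and do harm when a decision turns on the error. Coarse, well-rinsed granules leave over 80% of ethion in solvent, probably because they have less surface, so treating them as powder could wrongly rule out a usable method or inflate corrected concentrations.

Neither can happen here. Our allowance is probably much too gloomy, but the method passes twentyfold even so, and better recovery would only widen that margin. No reported value will be divided by the assumed recovery. I'll leave the calculation alone, approve the granule cleanup, and run the screen as written.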